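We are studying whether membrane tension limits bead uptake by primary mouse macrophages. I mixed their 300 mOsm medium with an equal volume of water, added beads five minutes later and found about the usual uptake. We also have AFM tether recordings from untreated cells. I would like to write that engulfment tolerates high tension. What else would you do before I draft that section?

First establish that tension rose. Some cells compensate for substantial dilution: stimulated HL-60 cells can hold their tether force at half-strength medium, yet show a clear rise at quarter strength. That pattern is not consistent across laboratories, and macrophages need their own titration.

Try 150, 100 and 75 mOsm by adding one, two and three volumes of water, keeping any stimulant constant. Record the tether breakage force from each cell before dilution and at the time you would add beads. Check again at the end of the uptake period, since the cells may recover. Exclude multistep breaks and tethers older than 15 seconds. At constant bending rigidity, apparent tension scales with force squared, so a 40% force increase means about twice the tension.

Repeat the uptake assay at the least severe dose that dependably elevates force, and check viability. If force is unchanged at 150 mOsm, your present result shows only that engulfment tolerates dilution. Confirm any effect of stronger doses by stretching the substrate at normal osmolarity, with a pre-stretched control.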